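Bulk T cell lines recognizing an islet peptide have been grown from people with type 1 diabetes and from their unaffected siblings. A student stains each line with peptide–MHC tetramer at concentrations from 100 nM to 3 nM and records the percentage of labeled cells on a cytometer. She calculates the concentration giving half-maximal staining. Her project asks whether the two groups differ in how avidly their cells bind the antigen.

**What could her calculation overlook?** It could miss a few strongly binding clones, since the more numerous cells determine the midpoint.

**What should she measure?** She should dilute toward 10 pM, further if staining persists, and compare groups on the lowest concentration labeling twice as many cells as a control tetramer.

**What would make a difference believable?** Abundant specific cells can mimic stronger binding, so the low-concentration tail must survive scaling to maximal staining, with similar control staining across groups. The approach is only lightly tested, so she should also replicate it.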